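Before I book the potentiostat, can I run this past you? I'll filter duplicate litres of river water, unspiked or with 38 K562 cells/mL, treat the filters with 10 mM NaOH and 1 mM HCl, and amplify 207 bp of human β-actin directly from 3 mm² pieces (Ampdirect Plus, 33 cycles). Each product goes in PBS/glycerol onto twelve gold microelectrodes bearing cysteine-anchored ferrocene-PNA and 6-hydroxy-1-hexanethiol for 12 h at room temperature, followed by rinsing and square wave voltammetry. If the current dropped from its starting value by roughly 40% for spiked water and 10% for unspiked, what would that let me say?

The first thing to check is whether such a small piece holds enough template. Spreading 38,000 cells over roughly 1,000 mm², assuming a 47 mm filter, leaves about 100 cells per piece. Even with losses, 33 cycles should give roughly nanomolar to tens of nanomolar product, ample for the few probes on a microelectrode. Heat-denature it just before application so the PNA can reach its strand.

Fouling or probe loss over 12 hours could also lower the current. However, both arms share the river matrix, PCR reagents and incubation, so the unspiked 10% already estimates those effects. To explain 40%, material from about 100 extra cells would have to quadruple that loss, which is implausible beside the protein and other additives already in the PCR mix.

You could say that the workflow distinguishes this river water spiked at 38 cells/mL from unspiked water, with the extra 30 percentage points most reasonably reflecting hybridization of the β-actin amplicon. The 10% is not evidence of human DNA in the river, since separating that from drift needs a no-template PCR on the electrodes. With two litres per condition and one spike level after endpoint PCR, this demonstrates detection but gives neither a detection limit nor a concentration scale.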